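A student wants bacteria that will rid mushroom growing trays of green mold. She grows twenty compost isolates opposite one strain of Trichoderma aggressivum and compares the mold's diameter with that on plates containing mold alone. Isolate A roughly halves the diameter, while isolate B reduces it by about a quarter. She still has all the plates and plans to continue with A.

**Has she shown that A is more lethal?** No. A might only delay growth, while B might destroy mycelium that has already spread.

**How can she find out?** She should move equal mold plugs from all plates to fresh agar, avoiding bacteria, and calculate 100 × treated regrowth/control regrowth. Zero suggests killing unless bacteria came along. Both recovery and inhibition should guide her choice.

**What else is missing?** She needs a second mold strain, because killing can be strain-specific, and a non-antagonistic bacterium, because even inactive neighbors reduce growth.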